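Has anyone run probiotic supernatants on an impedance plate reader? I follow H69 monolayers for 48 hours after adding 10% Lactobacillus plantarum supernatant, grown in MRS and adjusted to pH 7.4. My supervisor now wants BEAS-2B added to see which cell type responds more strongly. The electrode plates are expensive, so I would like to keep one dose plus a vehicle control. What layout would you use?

Spend your first plate on the vehicle. MRS that has never seen a bacterium can cut the BEAS-2B MTT signal in half at around 3% after one day, and at nearer 2% after two. H69 needs on the order of ten times as much. At 10%, both your bronchial traces could collapse, and dividing one flat trace by another tells you nothing useful. Adjusting the pH does not prevent this.

Those figures are from a single lab and were not established for impedance, so use them only to place your dilutions.

First, seed both lines on the electrode plates in your usual medium and at your intended density. Reserve wells for untreated cells and cell-free background.

Next, make 4% broth from 80 µL of pH-matched MRS and 1,920 µL of medium. Pass 1 mL into an equal volume repeatedly until you reach 0.0625%. Expect the two strongest doses to hurt BEAS-2B, and do not drop the weakest to save wells, because your usable range may lie entirely under 1%. Give H69 this series plus a few doses approaching 40%.

At each endpoint, express the signal as 100 × (treated − blank)/(untreated − blank). The most broth that keeps a line at about 90% is its maximum working dose. Impedance also responds to attachment and shape, so confirm with a viability assay.

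Then run identically diluted supernatant beside broth within that range. Divide the supernatant percentage by the broth percentage, and show both traces with the untreated one. Matching traces mean you have detected nothing beyond the vehicle.

Finally, compare cell types at a concentration that passed in both. That can become your single dose.

Should it prove too dilute, you can resuspend the material held by a 10 kDa filter in cell medium, although you would then be testing vesicles and large molecules without the small metabolites.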